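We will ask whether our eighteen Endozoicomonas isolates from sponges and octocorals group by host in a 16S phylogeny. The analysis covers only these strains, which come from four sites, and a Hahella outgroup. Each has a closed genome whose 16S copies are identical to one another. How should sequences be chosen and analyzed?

Review. Representing an organism by one copy of a repeated gene can mislead when the choice of copy changes its position. Divergent paralogs do this in some Endozoicomonas, splitting one symbiont among clades and making it necessary to sort sequences by type.

That requires differences within a genome, and these strains have none. Nor will any environmental or database sequences bring in unknown copies.

Take any one 16S copy per strain and align them all, without paralog filtering. Then proceed as for any host-specificity test: infer likelihood, parsimony and Bayesian trees, which can disagree considerably, and interpret the host clades retained in their strict consensus, preferring those that span several sites.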